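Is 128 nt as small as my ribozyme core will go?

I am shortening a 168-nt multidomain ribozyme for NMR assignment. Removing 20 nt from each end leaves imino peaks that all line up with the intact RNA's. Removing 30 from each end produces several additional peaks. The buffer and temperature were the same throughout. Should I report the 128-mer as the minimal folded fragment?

Calling it minimal now could overstate the core by dozens of nucleotides. Severed helices can leave strands that mispair, so cutting deeper may restore native folding.

Extend your 10-nt ladder past the failure, and recombine primers to trim the ends unequally. Look for the additional imino peaks disappearing and native ones returning. Between neighbours that differ, even two failures, test every length at one end, then try shortening the other. A single residue can matter without prediction or probing flagging it. Report the shortest fragment that keeps all core peaks and adds none.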